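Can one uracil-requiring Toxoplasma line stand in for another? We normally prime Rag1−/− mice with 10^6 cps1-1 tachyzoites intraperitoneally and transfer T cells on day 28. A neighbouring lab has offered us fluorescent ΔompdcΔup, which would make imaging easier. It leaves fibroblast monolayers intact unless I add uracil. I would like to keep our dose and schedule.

Calling the two interchangeable could cost you every mouse before transfer day. ΔompdcΔup starts dividing at roughly 1 µM uracil, while cps1-1 needs a few tens of micromolar. At your dose, expect slow expansion and death within about three weeks, with no reversion required. An intact monolayer cannot exclude this.

Measure both thresholds yourself:

1. Filter freshly released parasites of each line and wash them twice.
2. Let them invade fibroblasts for one hour without uracil, at a multiplicity of 0.1, and rinse.
3. Give paired wells no uracil or doubling concentrations from 0.25 to 512 µM.
4. After 32 hours, average the parasites in 50 random vacuoles per well. Do three independent experiments and find where each curve leaves its baseline.

If the gift responds much earlier, stay with cps1-1. Rescue by tissue uracil is an inference, and the mouse evidence is limited, so any replacement needs a four-week pilot with wild-type controls and humane endpoints. Include counts through day 12, reculture with and without uracil, and serum IFN-γ, IL-12 and IL-10.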